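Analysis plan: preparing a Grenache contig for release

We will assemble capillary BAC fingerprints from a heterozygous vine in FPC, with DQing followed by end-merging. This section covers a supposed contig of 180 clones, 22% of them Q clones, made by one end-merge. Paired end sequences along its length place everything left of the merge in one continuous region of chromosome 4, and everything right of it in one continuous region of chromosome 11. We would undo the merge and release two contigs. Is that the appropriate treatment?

Fingerprint overlaps are inferred from shared bands, whereas sequence anchors give independent evidence of where clones belong. The position at which anchors change chromosome therefore locates a false join.

In heterozygous grapevine, such joins can arise during the initial build and first DQing steps, remain Q-rich and survive rebuilding at 1e-60. Reversing an end-merge fails in those cases because the error lies inside one of the merged pieces. Here the anchors switch exactly at the merge, and each piece maps continuously to one region. Undoing the merge is the right repair, whatever produced the Q clones.

We will proceed as follows.

1. Record the supporting anchors under our normal criteria. Repeat-masked ends must align at 90% identity over 80% of their length, with fewer than 5 hits. Both ends of a clone must lie under 300 kbp apart in consistent orientation, and each chromosome needs at least two such clones.
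2. Save the current map and retrieve the clone lists of the two parent contigs from the pre-merge build. These lists define the division.
3. Reverse the merge and recompute the clone order within each restored contig.
4. Confirm that the edit left one contig with the chromosome 4 anchors and the other with the chromosome 11 anchors.
5. Log the rejected pairing so that later merging rounds do not restore it.

No stricter rebuild or further cutting is needed, even if one piece remains Q-rich. Results on Q fraction as a predictor differ between labs, so using it to prioritize other contigs would require comparing chimera rates in our own high-Q and low-Q contigs of similar size and anchor count. This contig's anchors already settle its treatment. We will undo the merge and release the two parents on chromosomes 4 and 11.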